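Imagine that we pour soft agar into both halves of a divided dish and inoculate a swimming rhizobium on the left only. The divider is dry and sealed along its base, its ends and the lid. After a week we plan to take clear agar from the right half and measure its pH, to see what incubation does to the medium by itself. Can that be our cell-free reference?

Now, when colonies swim in a continuous sheet of soft agar, looking clear is poor evidence of being empty. Four colonies of Bradyrhizobium diazoefficiens USDA 110 have about ten million viable cells per millilitre 4 mm past their visible edge. In that arrangement you would count before assuming anything.

But look at our divider. It is sealed and dry, and nobody inoculates the right half, so the bacteria have no route into it. That half is effectively an uninoculated plate. Use ordinary aseptic technique, measure its pH and take it as your cell-free reference.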